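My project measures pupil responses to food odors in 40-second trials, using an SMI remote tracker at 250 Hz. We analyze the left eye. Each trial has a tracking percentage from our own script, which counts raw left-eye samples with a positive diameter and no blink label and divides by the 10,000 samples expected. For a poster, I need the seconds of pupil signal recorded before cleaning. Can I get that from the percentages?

Multiplying the percentage by trial length is the natural first move, and here it is correct. It fails with the tracking ratio supplied by BeGaze, which does not penalize labeled blinks and can hide long dropouts among them. Your script already excludes blinks and empty samples, uses the eye you analyze, and divides by the full trial. Its percentage is therefore actual coverage.

Divide each percentage by 100 and multiply by 40, so that 90% would mean 36 seconds. Put the median and minimum on the poster as measured time before cleaning.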